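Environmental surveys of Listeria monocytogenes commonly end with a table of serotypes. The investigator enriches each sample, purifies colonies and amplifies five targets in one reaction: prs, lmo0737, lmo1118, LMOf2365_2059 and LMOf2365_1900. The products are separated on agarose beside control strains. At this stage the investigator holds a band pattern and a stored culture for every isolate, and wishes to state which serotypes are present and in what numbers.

Confirm every isolate showing only prs and LMOf2365_2059 by an independent method before calling it 1/2b. The conventional key reads this pattern as 1/2b, 3b or 7, yet two other groups found in surface water share it. Serotype 4b strains of sequence type (ST) 782 lack LMOf2365_1900, while some 1/2a strains have lost lmo0737 and gained LMOf2365_2059. Their antigens are unchanged. Because the gel portrays their gene content accurately, neither controls nor singleplex repeats reveal the mistake.

Proceed as follows.

1. Keep the band profile, the final serotype and the supporting method as separate records.
2. Add to the confirmation list any pure culture showing prs, lmo0737 and LMOf2365_2059. Those characterized so far have been 1/2a. The further presence of LMOf2365_1900 indicates the 4b variant IVb-v1.
3. Sequence the listed isolates and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST). Disregard any automated PCR-serogroup output. Serotype 1/2a belongs to lineage II, whereas true 1/2b and ST782 both belong to lineage I and must be separated by clone.
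4. As an alternative, test live cultures with full antiserum panels. O antigens distinguish 4b from 1/2b, and H antigens distinguish 1/2a from 1/2b.
5. Where neither is affordable, screen by seven-locus MLST or with additional lineage-specific and 4b-specific targets, bearing in mind that these markers may also move. Report unverified isolates as "PCR profile IIb, serotype unconfirmed."
6. Resolve disagreements in favour of serology or the core genome. Examine a missing marker's flanking genes to exclude an assembly gap, and do not extend one isolate's pattern to its whole ST.

The PCR remains accurate for most common clones, and the natural frequency of the exceptions is unknown. To estimate the error in a particular survey, divide the number of reassigned isolates by the number of 1/2b-profile isolates independently checked.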